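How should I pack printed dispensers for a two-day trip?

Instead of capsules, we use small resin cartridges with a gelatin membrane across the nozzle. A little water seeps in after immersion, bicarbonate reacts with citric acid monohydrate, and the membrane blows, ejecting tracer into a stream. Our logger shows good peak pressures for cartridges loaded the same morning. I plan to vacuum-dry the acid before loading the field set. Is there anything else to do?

I would skip that drying step. With so little seepage, the acid's crystal water helps get the gas going. Removing it leaves your membrane soaking longer, so it will probably give way at a much lower pressure, possibly under half. Load undried acid in a glove box at 15–19% relative humidity and heat-seal the foil bags in there. Carry them unchilled, without desiccant, to avoid brittle gelatin. Should dried acid prove necessary, protect the membrane during pressurization. I'm extrapolating from capsules, so log five fresh and five packed cartridges first.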